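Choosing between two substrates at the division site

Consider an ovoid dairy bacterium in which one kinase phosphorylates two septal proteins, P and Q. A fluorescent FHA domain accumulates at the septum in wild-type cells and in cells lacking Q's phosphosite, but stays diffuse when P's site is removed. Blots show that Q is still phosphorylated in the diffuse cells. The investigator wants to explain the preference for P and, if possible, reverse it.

Search beyond the phosphopeptide for what distinguishes P, and test any candidate contact from both partners. The third residue after phosphothreonine strongly influences FHA binding to short peptides, but a whole protein can present additional surfaces. Even after positions −2 to +3 are exchanged, P may keep recruiting while a properly phosphorylated Q remains undetected.

Predict the domain's complex with each full-length phosphoprotein. Both may receive similar confidence scores, so examine the interfaces and predicted aligned errors for contacts found only with P. Mutate these on P, on the domain, and on both together, and quantify septal enrichment. A decrease is informative only when phosphorylation and sensor abundance are preserved and the sensor has not aggregated.

P might also provide most of the available phosphothreonine by being abundant, exposed or slowly dephosphorylated. Suspect this if FHA domains with unlike preferences all track P.

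Neither explanation is firmly established, and transferring the extra surface with the motif remains speculative. Attempt it without P's phosphosite, accepting only signal that requires both the kinase and Q's threonine.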